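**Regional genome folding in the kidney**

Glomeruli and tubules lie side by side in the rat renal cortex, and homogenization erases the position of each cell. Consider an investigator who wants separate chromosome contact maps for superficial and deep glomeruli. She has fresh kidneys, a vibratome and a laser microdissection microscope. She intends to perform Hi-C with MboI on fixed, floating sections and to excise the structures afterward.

Her most consequential choice is section thickness. A 100 µm slice seems prudent for a long protocol, yet restriction digestion can fail in tissue that looks perfectly preserved. She should begin at 8–10 µm and rely on crosslinking for durability. Fixation in 1% paraformaldehyde for 4 h at 17°C enables liver this thin to endure permeabilization in 1.2% SDS for an hour at 65°C.

These values derive from mouse liver and a single restriction enzyme, so kidney requires its own check. She should process sections of 10, 20, 30 and 50 µm and examine their DNA by electrophoresis. A suitable thickness yields a smear of shorter fragments after MboI and a sharp band of long DNA after ligation. Micrococcal nuclease is a misleading proxy, as it readily digests sections in which MboI performs poorly.

The cost of thin sections is that nuclei are cut open. About two profiles supply one cell's DNA, and a usable library needs roughly 600 profiles. Questions that require complete nuclei call for a different preparation.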